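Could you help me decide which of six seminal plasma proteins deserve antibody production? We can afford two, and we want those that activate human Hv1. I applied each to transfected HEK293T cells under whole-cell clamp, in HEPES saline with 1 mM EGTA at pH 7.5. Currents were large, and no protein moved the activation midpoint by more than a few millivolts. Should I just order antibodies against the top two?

Each midpoint you recorded reflects the bath as well as the protein. In HEK293T cells, external EGTA alone moves Hv1 activation roughly 40 mV negative, which can leave even albumin nothing to add. Your ranking may therefore be noise, so hold the order.

1. Rescreen in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without chelator or added divalent ions. Include 500 µM albumin and an unrelated protein of similar mass.
2. From −60 mV, apply 1.5 s steps up to +60 mV every 10 s. Divide current by voltage minus reversal potential, and fit a Boltzmann curve for the midpoint.
3. Measure masking by comparing plain bath, protein, 1 mM EGTA and both at matched pH.
4. Retest hits on H140A, which binds zinc poorly. An undiminished response argues against simple zinc removal.
5. Look for dependence on the S3–S4 loop, and confirm association by FRET.

Buy antibodies against the strongest plain-bath activators that pass those checks, bearing in mind that metal removal may still contribute.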